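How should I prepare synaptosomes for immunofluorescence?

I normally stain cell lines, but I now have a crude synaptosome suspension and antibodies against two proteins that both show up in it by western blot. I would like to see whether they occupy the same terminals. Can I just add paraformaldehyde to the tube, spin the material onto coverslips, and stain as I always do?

Fix with the crosslinker EGS instead, at 2–2.5 mM in PBS for 10 minutes, and quench with glycine. Formaldehyde sticks free-floating synaptosomes together even when kept short, chilled and quenched, making proteins from different terminals look colocalized. Skip the spin too. Synaptosomes are negatively charged and bind positively charged coverslips, such as polylysine-coated ones, unaided within an hour. Even unfixed ones aggregate, so cut down on pelleting and waiting. Before believing any overlap, stain for VGLUT1 and VGAT. They rarely share a terminal, so double positives point to aggregates.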